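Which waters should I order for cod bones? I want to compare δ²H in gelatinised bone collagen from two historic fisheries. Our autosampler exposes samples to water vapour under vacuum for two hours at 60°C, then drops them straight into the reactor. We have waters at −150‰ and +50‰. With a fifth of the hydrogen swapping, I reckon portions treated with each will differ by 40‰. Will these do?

Size your water gap for about 6% exchange, which means ordering a heavy water near +850‰. Your present pair would separate the aliquots by only about 12‰, which is poorly resolved when each reading carries around 2.5‰ of uncertainty. A 1000‰ gap should give about 60‰, with roughly 45–105‰ plausible.

Your one-fifth figure belongs to the 17–25% range obtained mostly by offline equilibration. Re-adsorbed moisture may inflate those values, though that explanation is unproven. Your collagen stays away from air after treatment, and roughly 5–10% is the appropriate expectation. Even halving the old range would overstate the typical signal.

Measure the fraction for every fish as f = aliquot difference / (α × water difference), where α is your stated fractionation factor between exchangeable hydrogen and water. The value to compare between fisheries is (δtotal − f × δex) / (1 − f), with δex = α(δwater + 1000) − 1000.

Not every lab finds such low fractions, so try a few cod pairs alongside keratin and caffeine before committing the collection.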